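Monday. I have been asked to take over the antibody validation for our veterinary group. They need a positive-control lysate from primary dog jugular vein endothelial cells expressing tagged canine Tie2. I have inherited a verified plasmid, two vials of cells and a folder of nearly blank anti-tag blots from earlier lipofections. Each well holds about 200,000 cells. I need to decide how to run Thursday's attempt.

I suspect the cells are sensing incoming DNA and shutting expression down, so piling on plasmid is a poor bet. At 2.5 µg per million cells, I need just 500 ng. I'll block TBK1/IKKε with 5 µM MRT67307 as the complexes go into full growth medium. My 4-hour medium change **must include fresh drug**, or I lose the benefit. Friday, at 24 hours, I'll wash it away, and Saturday I'll lyse. Four- to fivefold improvement is the human aortic expectation. Dogs may differ, so I'll run zero and intermediate concentrations alongside.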